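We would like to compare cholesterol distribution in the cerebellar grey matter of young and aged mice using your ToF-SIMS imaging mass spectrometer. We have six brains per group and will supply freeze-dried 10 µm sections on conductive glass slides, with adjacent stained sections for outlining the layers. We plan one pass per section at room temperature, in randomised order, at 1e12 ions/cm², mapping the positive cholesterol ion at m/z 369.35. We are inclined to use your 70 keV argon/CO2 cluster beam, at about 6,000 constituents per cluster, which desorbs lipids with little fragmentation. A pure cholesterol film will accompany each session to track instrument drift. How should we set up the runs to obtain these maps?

The signal at m/z 369.35 comes from cholesterol that has gained a proton and lost water. Its brightness depends on both how much cholesterol lies at the surface and how readily it ionises there, so does a dim pixel really mean little cholesterol?

Could beam damage distort it? Dividing 70 keV among 6,000 constituents gives about 12 eV each, and the dose amounts to one impact per 100 square nanometres. A single cluster pass should leave little accumulated damage. Drift also seems well covered by randomisation and the reference film.

Will cholesterol ionise properly in grey matter? It is a weak proton acceptor, competing with abundant phosphatidylcholine, which takes up protons readily. Grey matter has less cholesterol relative to that competitor than myelin does, and an argon/CO2 projectile brings no protons of its own. The risk is bright white matter beside nearly blank grey matter, despite substantial cholesterol in both. An age-related change in neighbouring lipids could then resemble a cholesterol change. A pure film has no competitors, so it cannot reveal this. Water clusters promote protonation and should lessen the suppression.

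Does the surface represent the tissue beneath? Cholesterol can migrate to the surface of dried brain sections under vacuum at room temperature. Since the beam samples only nanometres of a 10 µm section, modest movement could dominate the image. Randomising the order would not restore the original distribution, whereas keeping the tissue cold limits the movement.

I would acquire these maps with a water cluster beam, arranging access if necessary, and retain the dose, randomisation and six animals per group. I am fairly confident that argon/CO2 risks under-reporting grey matter cholesterol, though unsure by how much. Supply the sections frozen and keep them cold through transfer and analysis. Before committing the study sections, apply deuterated cholesterol evenly to spares from both ages, and check that its response is measurable and comparable across the layers and age groups.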